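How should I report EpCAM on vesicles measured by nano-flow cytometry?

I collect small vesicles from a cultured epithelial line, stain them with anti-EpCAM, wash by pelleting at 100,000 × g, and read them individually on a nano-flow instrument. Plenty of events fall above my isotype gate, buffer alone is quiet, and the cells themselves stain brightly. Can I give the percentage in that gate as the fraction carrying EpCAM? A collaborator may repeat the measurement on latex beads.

First run that antibody on vesicles from cells confirmed to lack EpCAM. An antibody can cling to vesicles without its target, and your isotype need not cling equally. Quiet buffer and bright cells cannot exclude this.

1. Choose several negative lines if possible. Grow them and your epithelial line serum-free, and make repeated preparations by one protocol. Include a known positive, such as platelet vesicles stained for CD41.

2. Filter and titrate the antibody. Stain equal amounts of vesicles with the same clone, fluorochrome and concentration.

3. Take the negative vesicles and an antibody-only tube through your whole wash. Pelleting at 100,000 × g can retain antibody aggregates and make most events in a negative sample look positive. If that happens, try size-exclusion or TIM4-affinity washing.

4. Examine annexin V-positive and annexin V-negative events separately. Lysis with 0.05% Triton helps distinguish vesicles from protein complexes, but nonspecifically stained vesicles dissolve too.

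5. Calculate specific signal as epithelial vesicle fluorescence minus negative vesicle fluorescence. Report EpCAM only if this consistently exceeds the spread among negative preparations. If they shift alike, write "no specific staining detected", remembering that dim vesicles can be missed. Confirm weak or important findings by immunogold electron microscopy.

Your collaborator should also test the antibody on blocked beads without vesicles. Glycine plus 5% bovine serum albumin can give clean beads, but experience differs between labs. If background remains, they can try staining and washing before coupling, with antibody alone processed alongside. Neither order is proven superior, and both need the EpCAM-negative vesicles.

The evidence covers few markers, so measure the background for each antibody you add. This also relies on knowing the source cells, and will not carry over directly to plasma or urine.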